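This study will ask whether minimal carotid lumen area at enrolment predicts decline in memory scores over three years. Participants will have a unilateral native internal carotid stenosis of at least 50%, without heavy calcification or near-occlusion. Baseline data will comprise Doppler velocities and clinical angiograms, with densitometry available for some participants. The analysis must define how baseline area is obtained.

Readers will record each lesion's total angiographic length, L, in millimetres. From approximately 7 mm, longer stenoses produce faster jets for their area, so velocity alone would misclassify them as tighter and distort the association with memory.

We will solve peak-systolic velocity = 0.31 × L/A + 2.02 for area A in mm², flagging shorter lesions and omitting velocities near or below 2.02 m/s.

Because replication has been inconsistent, we will first verify against densitometry that including length improves the estimates and removes length-dependent error.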